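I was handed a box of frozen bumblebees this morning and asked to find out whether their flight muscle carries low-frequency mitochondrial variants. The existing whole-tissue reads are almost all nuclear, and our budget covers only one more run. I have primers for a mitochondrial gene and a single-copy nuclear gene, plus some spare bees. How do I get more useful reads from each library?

My instinct is to clear the homogenate at 1,000 × g and take the next pellet. But nuclear DNA can survive that clearing, leaving the pellet no better than whole muscle. I'll use an intermediate spin to throw that material away, then harvest mitochondria from its supernatant at 13,000 × g. Moths need about 6,000 × g, which I can't assume for bees. I'll try 2,000, 4,000, 6,000 and 8,000 × g on the spares, check both pellets by qPCR, and pick the best final mitochondrial-to-nuclear ratio that leaves enough DNA.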